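Dear student,

The mouse driver Cdh5-CreERT2 is meant to label blood vessel lining and its descendants. In placenta it also labels some trophoblast, the tissue facing maternal blood, probably because Cdh5 is active there. Anyone equating label with vessel finds too much fetal vasculature.

Similarly, the protein MPP8 is used to locate the gene-silencing complex HUSH on chromosomes. It also binds without HUSH, so its signal can climb where the complex is disappearing. Each marker has a second source that gets mistaken for the first.

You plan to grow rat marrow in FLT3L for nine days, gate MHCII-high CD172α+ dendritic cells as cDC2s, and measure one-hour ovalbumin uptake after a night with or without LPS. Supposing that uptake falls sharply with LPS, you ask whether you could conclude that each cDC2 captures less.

Your gate may also draw on a second source, and then its average will move whenever the mixture does. As with MPP8, you could assign a change to the wrong owner, here exaggerating the shutdown of cDC2s.

In mouse FLT3L cultures, half the cDC2 gate can be CD115+ CX3CR1+ precursors that capture avidly, prime poorly and are depleted by overnight LPS. There one sorts CD115− CX3CR1− cells, separating mature from immature by CD83. Don't transfer that exclusion untested to rats. Stain cold with reagents validated for rat, record subset frequencies in both conditions, and test each subset's uptake and priming. Claim reduced capture only if it falls within the subset that primes well.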